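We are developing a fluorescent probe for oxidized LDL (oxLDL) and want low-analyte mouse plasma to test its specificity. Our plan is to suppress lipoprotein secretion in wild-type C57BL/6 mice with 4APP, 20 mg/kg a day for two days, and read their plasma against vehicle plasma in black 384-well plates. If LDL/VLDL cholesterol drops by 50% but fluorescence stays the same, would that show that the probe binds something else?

Consider how your negative control earns its label. You remove some of a broad class and assume that one variety within it goes down in step. In a living system the mixture can change as the class dwindles, so a supposedly depleted sample may hold its full complement of analyte.

For LDL under your conditions, the available evidence, which is slim, suggests just that. Its concentration halves, but its oxidation per unit of protein rises almost twofold, by a mechanism nobody has identified. A perfectly specific probe could give identical readings, and you might abandon it for being correct.

The result would leave specificity open, because low-cholesterol plasma from these mice can't be assumed to be low in oxLDL. Establish its content independently. Collect into EDTA and antioxidants, then dot blot equal volumes with E06, which recognizes oxidized phospholipids. As a cross-check, isolate LDL by gel filtration, measure 8-isoprostane at equal protein, and multiply relative oxidation by relative LDL concentration. Use the plasma as a low control only if oxLDL per mL is lower. Meanwhile, spike plasma with oxidized or native LDL, matched for apolipoprotein B, after checking the native batch for background oxidation. A specific probe should respond only to the oxidized spike.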